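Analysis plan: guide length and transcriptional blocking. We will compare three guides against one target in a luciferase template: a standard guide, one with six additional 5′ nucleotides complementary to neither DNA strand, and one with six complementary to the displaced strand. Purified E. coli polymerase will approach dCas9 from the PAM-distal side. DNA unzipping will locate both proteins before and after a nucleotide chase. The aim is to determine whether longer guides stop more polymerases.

The extended guides will not be pooled, because pairing predicts opposite effects. The unpaired tail should increase read-through, probably by helping RNA–DNA separation begin. The paired extension should reduce it by bridging the bubble. Each will be compared with the standard guide, and with the other. Evidence for the tail effect is limited, so a pilot will estimate its size. Distinguishing 40% from 60% requires about 100 collisions per guide, replicated across chambers. Chase time and GreB will be fixed.

For each chamber, we will record initial fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Spontaneous loss probabilities will be measured separately for polymerase (r) and for dCas9 with each guide (d). After chasing, U is the fraction with polymerase over 60 base pairs upstream of the target, and F is the fraction bare or with polymerase downstream.

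c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

Eviction followed by stalling will count as removal without read-through.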